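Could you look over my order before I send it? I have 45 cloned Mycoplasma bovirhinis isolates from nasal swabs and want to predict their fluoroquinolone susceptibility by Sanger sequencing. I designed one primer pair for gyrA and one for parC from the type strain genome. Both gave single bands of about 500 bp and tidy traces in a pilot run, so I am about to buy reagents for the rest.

A trace shows only what the primers captured. Japanese field isolates commonly carry both parC and a divergent relative, parC′, and the Ser80 substitution frequently sits in parC′ alone. Your tidy wild-type traces could therefore conceal about half the mutants.

Add a third pair specific to parC′, designed from field genomes, and run all three reactions on every isolate. Predict low susceptibility when GyrA Ser83 is substituted together with Ser80 in either homolog (E. coli numbering). Confirm a subset by measuring minimum inhibitory concentrations, because the evidence for parC′ is correlational.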